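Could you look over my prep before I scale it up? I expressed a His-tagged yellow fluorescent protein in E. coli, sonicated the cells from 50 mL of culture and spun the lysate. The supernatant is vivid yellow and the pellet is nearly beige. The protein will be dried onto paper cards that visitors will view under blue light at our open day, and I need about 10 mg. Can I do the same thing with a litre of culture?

Yes, keep sonicating. A bright supernatant needs caution when it is used to judge solubility, because fluorescent proteins can glow while aggregated, and sonication can disperse aggregates so that they no longer pellet. That question calls for mild detergent extraction without sonication. Your protein is going to be dried onto paper, so you only need to recover fluorescent material, and sonication suits that job.

1. Grow and induce the litre as you did the small culture, allowing the same time for the colour to mature. Harvest and weigh the cells.
2. Resuspend them in about 5 mL of cold nickel-column binding buffer per gram.
3. Sonicate on ice in short pulses, with rests for cooling and without foaming. The larger volume may need more pulses. Stop when the suspension is thinner and less opaque.
4. Spin at about 20,000 × g for 20 minutes in the cold and collect the supernatant. If the pellet is still strongly yellow, resuspend it, sonicate and spin again, and pool the supernatants.
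5. Load the extract onto nickel resin, wash with a low concentration of imidazole, and elute with about 250 mM imidazole. Keep the flow-through until you know that the colour has bound.
6. Desalt the yellow fractions and estimate the yield from the absorbance at 280 nm and your protein's extinction coefficient.
7. Dry a trial spot and view it under the event's lamp, since drying can dim the protein. Adjust the loading before making all the cards.

If someone later wants to use this protein as a fusion tag, its solubility will need its own test. The warning about sonication comes from bench experience, and labs report mixed results, so they should check it by lysing a split culture with sonication and with B-PER detergent, alongside mEGFP. Your cards do not depend on that answer.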